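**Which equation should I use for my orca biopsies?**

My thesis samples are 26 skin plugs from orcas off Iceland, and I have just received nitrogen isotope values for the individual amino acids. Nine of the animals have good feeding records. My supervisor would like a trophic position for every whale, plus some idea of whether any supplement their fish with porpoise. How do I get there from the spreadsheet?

**Best answer:** Most people reach for TP = 1 + (Glu − Phe − 3.4)/7.6, but that makes orcas look like grazers, roughly two levels too low. The gap grows less per trophic step than assumed, partly because phenylalanine seems to become enriched too.

Drop small peaks with poor duplicate agreement and calculate **TP = 1 + (Pro − Phe − 3.1)/4.5** instead.

Start with your nine documented animals, which should sit near one plus their prey's diet-weighted mean TP. If they are far off, don't rely on the formula. It gives believable numbers in Norwegian orca skin, but success varies between labs and species can come out in the wrong order, so Iceland needs its own check. Absolute values are uncertain by about 1.5 levels, and you should compare only skin from one population.

Occasional porpoise meals may not show in TP, and threonine won't reliably rescue you. Cluster the untransformed Ala, Asp, Glu, Gly, Leu, Lys, Phe, Pro and Ser values (Euclidean distance, complete linkage), then label whichever groups your nine can identify.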